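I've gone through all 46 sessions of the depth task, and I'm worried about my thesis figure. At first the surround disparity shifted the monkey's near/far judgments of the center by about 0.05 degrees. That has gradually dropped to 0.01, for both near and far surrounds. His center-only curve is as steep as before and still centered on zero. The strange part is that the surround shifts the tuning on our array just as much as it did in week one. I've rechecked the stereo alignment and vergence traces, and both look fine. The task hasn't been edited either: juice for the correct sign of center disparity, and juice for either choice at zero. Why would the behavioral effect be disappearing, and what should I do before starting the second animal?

My best bet is that he has learned to discount the surround. Whenever it pushes a small nonzero disparity across the boundary, reporting what he sees costs him juice. Free reward at zero, or even across the ambiguous range, leaves mostly one-sided errors elsewhere, so compensating still pays. Stable tuning shifts and center-only performance fit a changed readout of an intact sensory signal.

1. Plot behavioral and neural shifts against cumulative surround trials. Check zero-disparity trials separately, since a decline confined to those would suggest he recognizes the freely rewarded trials.
2. Try a few sessions with a new surround configuration on rare probes. A returning bias would support learned compensation, although no recovery could mean the learning has generalized.
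3. Train the second monkey to unbiased center-only performance, then interleave surrounds, initially with center disparities well beyond the illusion's range.
4. During testing, put each surround's reward boundary at his estimated perceptual shift, so compensating gains nothing. After each trial, fit all conditions jointly with a shift per surround (zero for center-only) and a shared decision bias, which stays out of the boundary. Steady the estimates with priors from the first monkey's early sessions.
5. Record from his first surround session, and fix the main analysis window beforehand. If the effect still fades, space out the surround sessions.

This rule is lightly tested, so first check that it recovers known shifts from simulated learners. In your first monkey, it would mistake learned compensation for perception.

For the thesis, show both time courses with early and late psychometric curves, because pooling all 46 sessions would hide what may be your most interesting result.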